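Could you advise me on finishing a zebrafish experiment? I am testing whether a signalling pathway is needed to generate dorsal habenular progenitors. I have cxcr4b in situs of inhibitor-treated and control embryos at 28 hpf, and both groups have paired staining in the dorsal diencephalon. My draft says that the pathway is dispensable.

That conclusion needs older embryos. Paired cxcr4b staining at 28 hpf comes mainly from pineal projection neurons and can survive complete habenular loss. The habenular signal is normally still absent or confined to a few left-sided cells.

Treat again and fix at about 36 hpf. Using fluorescent in situ, HuC/D and a nuclear counterstain, outline the pineal in confocal sections and assess each habenula outside that boundary. Essentially every stage-matched control should be positive. Then confirm with habenular brn3a at 48 hpf. Meanwhile, your draft can claim only preserved epithalamic expression, probably pineal.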